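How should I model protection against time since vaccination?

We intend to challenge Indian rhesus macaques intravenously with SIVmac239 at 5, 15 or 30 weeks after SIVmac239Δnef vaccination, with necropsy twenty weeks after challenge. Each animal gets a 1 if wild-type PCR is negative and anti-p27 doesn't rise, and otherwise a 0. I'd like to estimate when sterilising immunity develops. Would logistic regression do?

Your score measures protection from overt infection, but you plan to read the curve as prevention of any infection. In this model, lymph node CD8+ T cells respond to Nef four to five months after challenge, even among animals you would score as 1. The vaccine lacks Nef, so the challenge virus probably infected some cells before being controlled or cleared. No regression on your score can reveal that.

1. Add vaccinated, unchallenged animals for every interval, with necropsies at 25, 35 and 50 weeks after vaccination. This matters most, because background and cross-reactivity are still possible explanations, and any drift in them could resemble a time effect. Pre-challenge blood cannot stand in for these tissues.

2. Collect viable mesenteric node cells and spleen from everyone. Include naive and wild-type-infected controls, and code the samples so that readers are blind.

3. Stimulate the node cells for 14 hours with 15-mers overlapping by 11, at 5 µg/ml, covering the Nef region unique to the challenge virus. Stain for IFN-γ, TNF-α, IL-2 and IL-17. Subtract medium-only background for each cytokine combination and count CD8+ responses above 0.01%. Viraemic animals respond too, so this won't separate complete from partial protection.

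4. Stain spleen with a wild-type Nef antibody such as KK77. With your vaccine, expect protected animals to look uninfected. The evidence for staining in protected animals concerns SIVrtTA and is only anecdotal.

5. Compare each arm with its controls. Similar reactivity without challenge means that assay cannot support reclassification. Signals found only after challenge should be reported as probable controlled or cleared infection. In that case, try an intermediate category for any stain-positive animals. Nobody yet knows whether a T cell response alone warrants it, so those animals keep their scores.

Fit your regression, label it "protection from overt infection", and present the Nef results for each interval beside it.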